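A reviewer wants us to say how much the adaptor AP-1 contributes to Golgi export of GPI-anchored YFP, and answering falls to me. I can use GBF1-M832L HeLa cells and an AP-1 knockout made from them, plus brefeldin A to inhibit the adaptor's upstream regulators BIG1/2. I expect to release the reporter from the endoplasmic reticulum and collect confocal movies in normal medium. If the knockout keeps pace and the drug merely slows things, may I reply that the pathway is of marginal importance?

The customary answer is one set of decay curves from intact cells, and it would undersell this pathway. In these HeLa cells, AP-1 knockout hardly shifts GPI-anchored cargo exit until microtubules are removed, when it takes 1.5 to 2 times the control time. Brefeldin A goes from roughly doubling exit time to blocking exit for two hours or more. My reply needs both conditions.

I'll prepare control, knockout and brefeldin A dishes in pairs. One of each pair gets 10 µM nocodazole four hours before release and keeps it throughout. The GBF1-M832L background is essential for the brefeldin A dishes, whose Golgi would otherwise collapse.

At release, I'll give everything 100 µg/mL cycloheximide. Brefeldin A follows at 10 µM five minutes later. An extra dish with both drugs will have brefeldin A washed out at 60 minutes while nocodazole stays, which brings export back to nearly control speed.

I'll film for two hours and draw the Golgi mask from GalT, including every dispersed stack. My numbers will be half-times of decline from peak, or the fraction retained for blocked cells. Arrival gets its own measurement so that I don't confuse slow entry with slow exit. Controls should lose only a little speed in nocodazole, and if they halt I can't use that arm.

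In the intact cells I'll look for tubules, since both perturbations produce many that carry mixed cargoes in HeLa. My best guess is that they empty the Golgi without sorting properly, but nocodazole could instead heighten the need for these factors. I'll claim only a role in microtubule-independent export, with no figure for its share of normal traffic.

An unchanged defect and normal carriers would let the intact-cell curves stand. With a larger defect or excess tubules, I'll send both conditions, then co-release the reporter with the cation-dependent mannose 6-phosphate receptor and qualitatively compare shared tubules in intact control and perturbed cells.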